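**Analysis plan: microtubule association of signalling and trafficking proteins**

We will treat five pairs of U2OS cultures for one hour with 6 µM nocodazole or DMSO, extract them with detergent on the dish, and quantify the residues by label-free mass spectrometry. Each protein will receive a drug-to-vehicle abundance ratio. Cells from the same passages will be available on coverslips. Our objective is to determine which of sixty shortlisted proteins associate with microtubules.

Loss will not be our only route to follow-up, since dynein, dynactin, BICD2 and LIS1 increase under these conditions while tubulin declines. We will normalise to histones and verify treatment by reduced tubulin and EML4. Dynein will serve neither purpose.

Candidates will be ranked by depletion, with enriched proteins retained. Before classification, each will be imaged in both treatments, unextracted and extracted, to identify the structure holding it. Those that decline with tubulin and localise to microtubules will be accepted. Suspected binders that increase or remain level will stay eligible until imaged.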